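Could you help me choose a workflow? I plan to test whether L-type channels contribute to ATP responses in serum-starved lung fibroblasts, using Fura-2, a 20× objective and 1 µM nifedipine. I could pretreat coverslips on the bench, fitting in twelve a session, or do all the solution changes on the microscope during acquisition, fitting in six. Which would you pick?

Either way, you will be reading a treatment as though it changed just one thing. When it shifts something connected as well, the outcome has two explanations. Repeatedly giving Arabidopsis buds iodide to remove peroxide also raises the petals' superoxide signal, for unknown reasons, so altered cell shapes could reflect either oxidant.

For you, the connected quantity is resting calcium. If it climbed on the bench, ATP would start from a higher baseline or emptier stores, and you could mistake the smaller response for channel block.

Choose the microscope. Nifedipine itself can raise calcium in lung fibroblasts at your dose, although how many lines do this is unclear. Begin by substituting 50 mM KCl for equimolar NaCl: cells that ignore this but answer ATP are unlikely to be using L-type channels. If there is entry, image fresh cells for two minutes before nifedipine and five to ten minutes during it, alongside vehicle runs. A flat trace lets you add ATP. A rise means trying a structurally unrelated blocker, checked the same way.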